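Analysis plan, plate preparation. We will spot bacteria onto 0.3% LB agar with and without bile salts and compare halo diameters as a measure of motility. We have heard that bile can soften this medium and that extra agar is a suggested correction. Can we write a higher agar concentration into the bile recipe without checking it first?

No. Even 0.1% bile salts can soften this agar and enlarge halos, but the correction depends on our materials, and bile may also aid spreading through surface wetting or altered swimming. We will first measure how far identical small beads sink in a fixed time in both uninoculated gels at assay temperature. If the depths agree, agar concentrations stay equal. If the bile gel is softer, we will try adding agar until the depths match, and run control, unadjusted and matched plates together before interpreting any halo.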